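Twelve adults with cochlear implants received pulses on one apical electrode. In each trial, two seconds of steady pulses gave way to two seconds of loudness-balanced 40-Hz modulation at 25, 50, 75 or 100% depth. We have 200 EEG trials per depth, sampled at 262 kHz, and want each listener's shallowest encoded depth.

Each trial sums a transient change response, envelope-locked activity, artifact and noise. The transient usually vanishes below full depth despite continued encoding, so fitting its growth gives inflated or indeterminate thresholds. Use the envelope-locked steady-state response.

A delay τ produces a phase lag of 360fτ degrees, so τ equals the lag-versus-frequency slope divided by 360. Interpolate across pulse artifacts at the opposite mastoid, and measure unwrapped lag in additional full-depth runs at 34, 37, 40 and 43 Hz. Artifact gives τ near zero, whereas neurons give 30–50 ms.

Once the delay is neural, test the modulated segments' 40-Hz Fourier coefficients with Hotelling's T². The shallowest significant depth bounds encoding threshold from above.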